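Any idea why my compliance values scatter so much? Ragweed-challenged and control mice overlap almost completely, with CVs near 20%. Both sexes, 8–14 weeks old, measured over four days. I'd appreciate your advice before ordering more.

Mixed sex and age is the likeliest cause, since compliance tracks lung size. Matched mice usually give CVs nearer 10%. Before ordering, plot your values against weight, marked by sex, and then by day and run order.

- If values separate by size or sex, fit a model with treatment, sex, weight and day. Dividing compliance by inspiratory capacity is a useful check, though it can hide a real disease effect.
- If they shift by day, suspect calibration or differing intervals since the last challenge. Calibrate with each cannula, fix the interval and balance groups across days.
- If repeats within a mouse differ by more than about 5%, look for leaks, breathing efforts or inconsistent recruitment. Tie the cannula firmly, ensure adequate anesthesia, and measure at a fixed time after two inflations to 30 cmH2O. Reject fits below 0.95.

The groups may still overlap, because allergen challenge often barely changes compliance measured by oscillometry or loops starting from PEEP. Check lavage eosinophils or histology to confirm that the ragweed worked, and fix the sensitization first if it didn't.

If it did, order eight to ten per group, of one sex and within a week in age, and measure 24 to 48 hours after the last challenge. For compliance, finish with a terminal full-range pressure-volume loop from degassed lungs, which can reveal a deficit that smaller maneuvers miss. That applies to dust mite but is less certain for ragweed, so pilot it in a few mice per group. If your question is hyperresponsiveness, make the methacholine response your main endpoint.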